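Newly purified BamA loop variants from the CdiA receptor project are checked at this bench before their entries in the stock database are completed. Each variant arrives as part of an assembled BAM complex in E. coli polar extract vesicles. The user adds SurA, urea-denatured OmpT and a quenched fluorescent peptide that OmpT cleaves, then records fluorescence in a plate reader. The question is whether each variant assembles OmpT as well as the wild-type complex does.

OmpT cuts the peptide only after it has folded, so rising fluorescence reports barrel assembly by BAM. Lipid choice becomes a trap when the readout is CdiA self-cleavage, because CdiA seems to insert itself after docking and needs a lipid such as DMPC in place of extract. This assay measures BamA's own folding activity, so the usual procedure applies.

1. Keep the polar extract vesicles, because they support catalysed folding while allowing little spontaneous insertion.
2. Match the amounts of BAM and lipid across wells, because uneven reconstitution can resemble a defect.
3. Include wild-type complex and empty vesicles, because they define full activity and background.
4. Premix OmpT with SurA to limit aggregation, then add it to the vesicles and peptide at a fixed temperature.
5. Measure slopes over the same early interval, because peptide depletion later flattens the curves.
6. Calculate (variant slope − empty slope)/(wild-type slope − empty slope) for independent preparations, so that batch variation is visible.

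Record the value as relative assembly activity. It does not measure how well the variant serves as a CdiA receptor.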